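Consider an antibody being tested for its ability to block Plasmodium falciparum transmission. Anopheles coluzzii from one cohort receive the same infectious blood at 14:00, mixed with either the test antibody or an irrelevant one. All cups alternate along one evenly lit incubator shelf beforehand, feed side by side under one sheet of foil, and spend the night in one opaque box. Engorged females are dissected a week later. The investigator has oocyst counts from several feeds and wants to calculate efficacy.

The cups shared a shelf, a foil cover and a box, so their light histories match. Trouble arises when one group is darker from a few hours before feeding until the next morning. Darkness raises oocyst prevalence and intensity in this species, even with matched feeding times and similar meals, so a lit treatment group can appear protected. Here lighting cannot favour either antibody, and the usual comparison is sound. Calculate efficacy as 100 × (1 − treated/control) for both prevalence and mean count, and report the control values alongside it.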